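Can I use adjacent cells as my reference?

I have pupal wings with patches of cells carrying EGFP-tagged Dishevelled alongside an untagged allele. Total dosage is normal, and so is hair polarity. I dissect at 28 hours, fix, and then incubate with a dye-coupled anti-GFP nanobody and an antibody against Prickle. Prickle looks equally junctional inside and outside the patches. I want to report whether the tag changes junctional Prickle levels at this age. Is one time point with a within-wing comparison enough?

Images like yours arise when cells develop with a tagged protein in place, fixative crosslinks their contents, and a labeled nanobody then marks where the tag was. They show the tissue's steady state, so your comparison is appropriate.

The design would need more care if the nanobody were expressed in living cells to haul Dishevelled away from junctions. That can break up complexes despite an untagged allele, release Prickle for less than an hour, and disturb cells beyond the patch. You add yours after fixation, when it can start none of those events.

Go ahead as follows.

1. Stage and stain the wings together. Include a wing without EGFP and one without the Prickle primary antibody to assess background and bleed-through.

2. Image the same wing region with constant settings, avoiding saturation. Project the same depth around the apical junctions each time.

3. Outline cells using an independent junction marker, such as E-cadherin, so that Prickle brightness does not determine which edges get measured.

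4. Classify junctions as inside or outside a patch. Omit those on the border, because light microscopy cannot assign their signal to one genotype.

5. Subtract background and calculate mean junctional Prickle for the patch and for nearby untagged cells.

6. Divide the inside mean by the outside mean to get one ratio per wing. Use one wing per animal, since cells within a wing are not independent replicates.

7. Average the log ratios, calculate a 95% confidence interval and convert back to the ratio scale. Compare this interval with the smallest change you would consider meaningful, chosen beforehand.

If the interval lies within those bounds, report that the tag has no appreciable effect on junctional Prickle at 28 hours. That claim requires neither an hourly series nor distant reference cells.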